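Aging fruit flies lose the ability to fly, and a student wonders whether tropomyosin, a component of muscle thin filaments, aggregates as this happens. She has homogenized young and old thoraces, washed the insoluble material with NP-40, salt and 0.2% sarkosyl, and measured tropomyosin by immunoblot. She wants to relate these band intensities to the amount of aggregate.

Equating pellet signal with aggregate overlooks functional tropomyosin sedimenting on actin. Write P = F + A for the retained functional and aggregated pools. Then ΔP = ΔF + ΔA. When F dominates, halving it roughly halves P, even if A doubles.

Isolating A requires F to approach zero. Strengthen the detergent and salt washes on pilot thoraces until actin is undetectable while a known aggregate remains, easing off if that disappears. Compare ages using this pellet. Reversal is only a possibility in flies, so blot mild pellets and totals alongside.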